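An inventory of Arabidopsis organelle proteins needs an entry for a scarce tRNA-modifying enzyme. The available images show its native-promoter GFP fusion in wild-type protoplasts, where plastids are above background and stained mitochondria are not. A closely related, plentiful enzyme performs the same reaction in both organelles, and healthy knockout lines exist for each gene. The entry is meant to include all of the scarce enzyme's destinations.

Entering "plastids only" would mistake nondetection in one background for absence. A compartment is scored when its signal S exceeds a threshold T, so these images establish only that mitochondrial S(native promoter, wild type) ≤ T.

Stronger illumination raises background as well as signal and need not reverse that inequality. However, S can depend on whether an abundant, redundant paralog is present. The key measurement is therefore S(native promoter, verified paralog knockout), made alongside wild type. Because S also depends on expression, S(strong promoter, wild type) provides a second test.

To make these comparable, obtain T from dye-only cells of each genotype, and confirm detection with the tagged paralog. Image about 24 hours after transfection at matched settings suited to mitochondria. Count the fraction of positive cells per preparation in single sections.

Two positive tests support targeting, while overexpression alone could reflect mistargeting. Neither gives the normal wild-type amount, so report the conditions. The dependence on genotype is unexplained and sparsely documented, so check for transcript induction and try another knockout allele.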